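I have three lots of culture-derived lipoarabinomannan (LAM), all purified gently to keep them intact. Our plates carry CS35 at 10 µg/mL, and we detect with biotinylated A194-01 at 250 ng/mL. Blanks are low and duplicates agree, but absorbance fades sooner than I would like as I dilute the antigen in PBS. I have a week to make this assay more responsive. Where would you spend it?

Your absorbance comes from two antibodies gripping the ends of LAM's arabinan branches. Mycobacteria attach succinate to a sizeable share of those ends, probably obstructing binding, and gentle purification preserves the esters. I would spend the week removing them, which should bring saturation down about eight- to tenfold in concentration.

First, divide each lot. Bring one part to 0.25 N NaOH at 37 °C and withdraw samples at 30, 60 and 120 minutes, since the best duration is unsettled. Stop each with equimolar acid. Give the other part acid and base already mixed. Desalt everything and equalize by carbohydrate assay.

Next, run twofold dilutions from 12.5 ng/mL, carrying treated samples four steps further. Divide the native EC50 by each treated EC50, and adopt the shortest incubation giving the full improvement. Do not screen by direct coating, where loss of the lipid anchor makes treated LAM look worse.

Finally, measure detection limits separately from the blank mean plus three standard deviations. Any benefit in urine or serum remains unproven.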